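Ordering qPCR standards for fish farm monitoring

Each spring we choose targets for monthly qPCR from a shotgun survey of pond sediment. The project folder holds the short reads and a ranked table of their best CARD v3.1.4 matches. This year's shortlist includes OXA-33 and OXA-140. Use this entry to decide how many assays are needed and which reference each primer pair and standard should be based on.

1. Align shortlisted references with their full families before ordering, because separate names can describe one gene. OXA-33 and OXA-140 are truncated duplicates of OXA-4 in this release.
2. Take the full-length allele containing them as the candidate. Choosing OXA-1 for its prevalence would ignore the sequence evidence.
3. Assemble the sediment reads and confirm the complete gene, since short matches can miss distinguishing positions.
4. If OXA-4 alone is confirmed, base one assay and standard on it, because two would measure the same target twice. Call the assay family-level unless it discriminates between alleles.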